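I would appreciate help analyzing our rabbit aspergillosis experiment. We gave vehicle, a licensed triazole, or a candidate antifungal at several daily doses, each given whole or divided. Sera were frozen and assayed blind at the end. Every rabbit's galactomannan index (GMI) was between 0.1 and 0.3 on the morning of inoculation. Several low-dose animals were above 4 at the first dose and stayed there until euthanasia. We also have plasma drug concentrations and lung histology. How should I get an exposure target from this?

Discarding those flat, high curves as background would overstate your drug's efficacy and could set the target too low. Background is a concern when a rabbit is already positive before infection, because its later readings then cannot be interpreted. All of yours were at 0.3 or below on inoculation morning, under the usual 0.5 threshold. Their signal appeared after infection, so keep every animal and analyze as usual. Assaying at the end cost you nothing here.

1. Plot each rabbit's GMI over time, and confirm that the vehicle group rises from its low starting values. Compare the persistently high animals with their lung histology, as you would for any apparent treatment failure. Note readings near the assay ceiling, where further change is hard to see.
2. Fit a linked pharmacokinetic-pharmacodynamic model to all the concentration and GMI data. Check observed against predicted values, then estimate each animal's exposure, final GMI, and area under the GMI curve. No baseline subtraction is needed.
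3. For each of those two responses, fit E = E0 − Emax × X^H/(X50^H + X^H). Here E0 is the response without treatment, Emax the largest reduction, X exposure, X50 the exposure giving half that reduction, and H the slope. Your poorly responding rabbits help define the low-exposure end.
4. Use the whole and divided schedules to choose X. Compare area under the concentration curve, peak concentration, and time above a threshold, and select the measure that best explains response across schedules.
5. Find the reduction D that the licensed triazole produces at exposures achieved in patients. Provided D is below your candidate's Emax, the matching target is X = X50 × [D/(Emax − D)]^(1/H).
6. Report that target with its uncertainty for both responses. State that all pre-inoculation values were negative and that no animal was excluded on that basis.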